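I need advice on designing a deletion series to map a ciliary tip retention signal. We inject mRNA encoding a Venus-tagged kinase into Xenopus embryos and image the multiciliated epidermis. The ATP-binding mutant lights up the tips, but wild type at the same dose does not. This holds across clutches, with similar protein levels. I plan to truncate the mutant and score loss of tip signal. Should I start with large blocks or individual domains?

Make two other constructs first: full-length wild type and mutant carrying an unrelated monomeric tag, such as mScarlet. Your whole map depends on the tip signal surviving that change.

Ordinary Venus is a GFP derivative that self-associates weakly, so check which version you have. Self-association could retain a fusion once it becomes concentrated at a tip. Active kinase might stay below that concentration, for instance by restricting its own delivery. Equal doses and protein levels therefore do not control for the tag, and each clutch repeats the same risk. Any deletion that merely reduced entry into cilia could erase the spot and be mistaken for your retention signal.

Keep the vector, untranslated regions, linker and tagged end unchanged. Do not use EGFP as the alternative, because it is closely related to Venus. Express all four constructs at similar levels, and confirm that the red wild type works, for example by rescue.

Plot intensity along cilia from base to tip. Take mean intensities and calculate (tip − background)/(shaft − background). An unenriched tip scores about one. Ask whether mutant exceeds wild type with each tag, relative to variation among embryos and clutches. Also image an intraflagellar transport marker in a contrasting color. Look for a pileup of the marker itself, and use kymographs to see whether your mutant travels with it.

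If enrichment holds with both tags, begin with large deletions at domain boundaries, remembering that delivery or retrieval could be responsible as well as retention. If it occurs only with Venus, report a likely tag artifact and suspend the mapping. The red fusion could be the misleading one, so resolve the conflict with a small epitope tag or staining of the untagged mutant, as near native expression as possible.

The evidence behind this concern is thin, and neither its frequency nor its mechanism is established. Two constructs will still cost much less than an uninterpretable deletion series.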